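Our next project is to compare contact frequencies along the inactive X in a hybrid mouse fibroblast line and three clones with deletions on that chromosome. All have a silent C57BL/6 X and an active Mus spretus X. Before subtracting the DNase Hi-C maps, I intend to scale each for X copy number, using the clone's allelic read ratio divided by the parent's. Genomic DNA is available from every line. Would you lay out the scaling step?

The deletions sit on the inactive X (Xi), and that makes the parent an unsafe yardstick. Intrachromosomal pairs in such libraries overstate the Xi by around 10–20%, and the overstatement can be greater in edited clones than in the line they came from. Your division could leave a spurious copy gain, and correcting for it would depress contacts across the clone's entire Xi map.

Give each library its own estimate from interchromosomal pairs. These read within a few percent of 1 when cells have one X of each kind.

1. Retain primary alignments at mapping quality 30 or above, and deduplicate.
2. Select allele-assigned pairs linking two different chromosomes, and tally their ends.
3. Divide the C57BL/6-to-spretus ratio on the X by the same ratio across the genome, checking that no unbalanced autosome distorts the latter.
4. Repeat with all pairs, and compare both answers with allelic ratios from your genomic DNA, which takes precedence.

If only the all-pairs figure is raised, apply no copy correction. Rescale a map only for an imbalance supported by the DNA and confirmed by chromosome counts.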